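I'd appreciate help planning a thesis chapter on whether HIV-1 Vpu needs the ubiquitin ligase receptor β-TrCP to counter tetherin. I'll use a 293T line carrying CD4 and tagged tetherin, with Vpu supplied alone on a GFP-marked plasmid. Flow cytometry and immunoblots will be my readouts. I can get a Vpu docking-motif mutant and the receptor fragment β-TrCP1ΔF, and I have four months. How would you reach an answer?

Most people would start with the mutant and fragment, and stop when both worked. Both do block tetherin antagonism in CD4-expressing 293T cells, but they act on the same motif and show only that it is needed.

Direct tests differ between labs. Activity survives siRNA against both β-TrCP paralogs in 293T cells, whereas stable knockdown severely impairs it. In 293FT cells, double knockout takes it to around mutant level, and β-TrCP2 restores it. Check your line this way.

1. Target β-TrCP1, β-TrCP2 and both, with a control siRNA in parallel. Give 50 pmol of each siRNA on two consecutive days, and harvest 48 hours later.
2. Assess depletion, ideally as protein, and make sure that a known ligase-dependent process, such as Vpu's removal of CD4, fails.
3. Run wild type, mutant and no Vpu in every condition, dividing by that condition's no-Vpu value. Knockdown alone can double surface CD4 in such cells.
4. Score surface and total tetherin separately, and treat neither as a measurement of its function. Knockdown can halt depletion while merely weakening surface removal.
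5. If wild type drops to the mutant's level, confirm with siRNA-resistant receptor. Otherwise, record "persists after knockdown" with its size. Don't infer independence, even if CD4 removal fails.
6. Your first move after persistence should be double knockout with add-back, so reserve most of your time for it. Compare wild type with mutant again. A fall to mutant level that add-back reverses shows ligase dependence in your line, while a lasting advantage supports another role for the motif.

The student writes back, "Does anyone know why the siRNA doesn't stop it?"

The expert replies, "That isn't settled. Enough ligase might remain to do the job, which would fit the knockout result. Or the mutant and fragment might shut out another partner. The knockout is informative either way, so start making it while you run the siRNAs."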